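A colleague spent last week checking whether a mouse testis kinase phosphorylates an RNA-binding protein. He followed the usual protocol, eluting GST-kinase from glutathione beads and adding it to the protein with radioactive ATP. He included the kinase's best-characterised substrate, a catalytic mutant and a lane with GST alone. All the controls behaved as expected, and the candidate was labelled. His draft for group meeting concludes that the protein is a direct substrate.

Review: The conclusion goes beyond the experiment, because every active kinase molecule carried GST. Such a preparation can gain a substrate without any change towards its familiar one. The GST-only lane shows that the tag cannot do the job alone, but says nothing about its effect when attached. The catalytic mutant would be silent in either case.

He should cleave part of his stock, purify away tag and protease, and check the product on a gel. That enzyme, a mock-treated portion and a small-tag construct should then be tested on both substrates in one experiment. Molarity, timing and exposure must match, and signals must be in the linear range.

The deciding number is candidate signal divided by familiar substrate signal, each corrected for background. Agreement among forms would support his claim in vitro. Selective loss of the candidate would tie the activity to the fusion preparation, while loss of both would point to damage. Meanwhile, the draft should read: "The GST-kinase preparation phosphorylated the protein, and we have yet to test whether this requires the tag."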